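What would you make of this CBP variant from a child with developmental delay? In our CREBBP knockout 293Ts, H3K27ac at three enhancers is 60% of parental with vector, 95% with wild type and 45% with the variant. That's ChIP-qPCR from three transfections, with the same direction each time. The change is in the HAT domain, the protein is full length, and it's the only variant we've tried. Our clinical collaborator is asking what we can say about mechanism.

My best bet is that the variant has lost much of its acetyltransferase activity. It fails to rescue, and the drop below vector suggests that it still reaches enhancers and competes with p300, which probably supplies most of the remaining 60%. I wouldn't call it dominant negative in the child, though. Any inactive CBP might do this when overexpressed, and your cells have no wild-type CBP for it to interfere with. It could even retain some activity, masked by the p300 it displaces.

The most useful next experiment is to run it beside a known catalytically dead CBP, such as D1435Y, and a benign population variant. Titrate the DNA over roughly a tenfold range and blot against parental cells to find near-endogenous expression. Matching the dead control supports loss of catalysis, falling between it and wild type suggests partial function, and falling reproducibly below it suggests additional interference. If the dip appears only at high doses, overexpression is the likely cause. Normalize to total H3, include a negative region, and ChIP for CBP and p300 to test displacement directly. An acetyltransferase assay on immunoprecipitated protein would establish the catalytic defect.

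To address dominance, compare a heterozygous knock-in with a heterozygous null in a diploid line, since a dominant negative should be worse than losing one copy. Coexpressing variant and wild type at 1:1 is quicker, but less convincing.

For now, I'd tell your collaborator: "The variant failed to restore H3K27ac at three enhancers in CREBBP knockout cells, consistent with impaired acetyltransferase function. Whether it also interferes with normal CBP or p300 at physiological levels is unresolved." Loss of HAT function is an established cause of Rubinstein-Taybi syndrome, so ask whether the child has its features and whether the variant is de novo. Until the assay is calibrated with known benign and pathogenic variants, those findings will carry more weight in classification.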